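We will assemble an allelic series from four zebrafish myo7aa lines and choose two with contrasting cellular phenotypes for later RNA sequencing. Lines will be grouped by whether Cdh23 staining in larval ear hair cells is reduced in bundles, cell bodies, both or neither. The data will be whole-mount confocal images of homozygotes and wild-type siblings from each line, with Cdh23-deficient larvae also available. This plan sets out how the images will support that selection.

The grouping is valid only if both compartments are visible in wild type. A fluorophore-conjugated secondary fails that requirement: it labels bundles but misses cell-body Cdh23. It would place every line among those with unaffected cell bodies, although myo7aa mutation can drastically reduce staining there. All grouping will therefore use amplified detection.

1. Larvae will be fixed for 48 hours (4% paraformaldehyde, 4% sucrose and 0.15 mM CaCl2 in PBS), washed, permeabilized for 9 hours (5% Tween-20 in PBS) and refixed for 20 minutes.

2. Blocking will last at least 2 hours in PBST (PBS, 0.01% Tween-20) containing 10% each of goat serum and BSA.

3. Primary (1:500) and then biotinylated secondary (1:250) will each be applied overnight at 4°C and followed by five half-hour PBST washes. Before the secondary, larvae will be refixed for 20 minutes, rinsed and reblocked.

4. Avidin-biotin-peroxidase complex (Vectastain Elite A and B, each 1:100 in block, premixed for 20 minutes) will be applied for 25 minutes, followed by at least four 5-minute washes.

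5. Every genotype will receive the same 20-minute development in fluorescent tyramide (1:50 in prewarmed amplification buffer). We will stop it with cold 0.1 M Tris at pH 7.5, 0.15 M NaCl and 0.1% Tween-20, then wash.

6. Controls will be read first. Signal persisting in Cdh23-deficient or no-primary larvae will halt scoring until specificity is resolved. Any compartment blank in wild-type siblings will be recorded as uninformative, never as unaffected.

7. Bundles and cell bodies will be scored separately against siblings. We will infer neither protein fold changes nor a transport defect, since amplified intensity doesn't give the former and the mechanism is unsettled.

We will sequence the two lines that differ most in batches with specific wild-type staining in both compartments. If no lines differ, we will report that and make no selection on this basis.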